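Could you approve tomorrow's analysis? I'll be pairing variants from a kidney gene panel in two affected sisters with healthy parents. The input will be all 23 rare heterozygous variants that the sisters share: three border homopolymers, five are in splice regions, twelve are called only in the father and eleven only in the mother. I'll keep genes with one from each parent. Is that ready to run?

Whenever a requirement discards candidates unseen, I ask whether a true one could fail it merely by being hard to measure. With this filter, that happens when the caller overlooks a parent's allele, often beside a repeat. The children's variant then belongs to neither parent, and its gene is lost unless someone goes back to the parental reads.

Your homopolymers bring that to mind, but twelve plus eleven accounts for all 23. Every shared variant, including those three, already has exactly one parent, so none can be dropped for lacking one. Go ahead and keep the genes with a paternal and a maternal variant.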